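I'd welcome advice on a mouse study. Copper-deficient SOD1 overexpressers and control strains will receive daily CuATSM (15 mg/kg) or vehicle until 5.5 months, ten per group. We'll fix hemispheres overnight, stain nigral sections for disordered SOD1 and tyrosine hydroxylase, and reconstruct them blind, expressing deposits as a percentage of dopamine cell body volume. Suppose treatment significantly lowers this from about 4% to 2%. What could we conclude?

You could conclude that CuATSM roughly halves the burden of disordered SOD1 deposits, relative to cell body volume, in nigral dopamine neurons at 5.5 months.

Different numbers of surviving neurons would distort a summed deposit volume, but your percentage already accounts for that. Losing a third of the neurons, for example, reduces deposit and cell volumes together and leaves the ratio about the same. Vehicle controls and blind reconstruction support attributing the reduction to treatment, with each mouse counted as one replicate.

The result fits the idea that copper delivery stabilizes SOD1. Whether it also preserves neurons or movement is a separate question for cell counts and motor tests.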